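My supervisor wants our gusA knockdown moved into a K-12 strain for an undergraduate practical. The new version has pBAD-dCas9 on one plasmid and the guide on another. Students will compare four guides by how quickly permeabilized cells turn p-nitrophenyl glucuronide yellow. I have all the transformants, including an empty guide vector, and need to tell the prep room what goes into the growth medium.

I'll request selective LB with 1 mM of the glucuronide and no arabinose. The routine 0.2% would itself suppress gusA, leaving even the empty-vector tube pale and the students little to compare. Uninduced pBAD can already supply enough dCas9 to cut activity by about two orders of magnitude.

That isn't assured with two plasmids in this host, so I'll rehearse it, looking for a strongly induced control and good guides near the no-glucuronide level. Arabinose goes in only if all four disappoint, starting very low and only while control activity holds.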